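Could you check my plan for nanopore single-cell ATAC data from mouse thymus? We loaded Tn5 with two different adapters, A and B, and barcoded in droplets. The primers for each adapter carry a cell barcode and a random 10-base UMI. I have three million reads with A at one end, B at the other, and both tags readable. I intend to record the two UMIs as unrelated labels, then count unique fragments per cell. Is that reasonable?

Your reads have A at one end and B at the other, which makes independent UMIs the right model. Matching UMIs become common in droplet libraries built with a single adapter, where a strand's complementary ends probably pair and let it copy its own tag. A and B cannot form that stem, so go ahead as planned.

1. Orient every read from A to B, and extract both tags in their primer orientation.
2. Correct the cell barcodes against your allowed list. Set aside reads whose ends cannot be assigned to the same cell as possible chimeras.
3. Store the UMIs in separate fields. Neither says anything about sequencing errors in the other.
4. Align the inserts and collapse duplicates by cell barcode and both insertion coordinates. Repeated priming can give one fragment several UMIs, so a new UMI alone should not add to the count.

For uniformly random 10-base UMIs, the chance of an exact match is 4^(−10), or about one in a million. You should therefore see only around three matching reads.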